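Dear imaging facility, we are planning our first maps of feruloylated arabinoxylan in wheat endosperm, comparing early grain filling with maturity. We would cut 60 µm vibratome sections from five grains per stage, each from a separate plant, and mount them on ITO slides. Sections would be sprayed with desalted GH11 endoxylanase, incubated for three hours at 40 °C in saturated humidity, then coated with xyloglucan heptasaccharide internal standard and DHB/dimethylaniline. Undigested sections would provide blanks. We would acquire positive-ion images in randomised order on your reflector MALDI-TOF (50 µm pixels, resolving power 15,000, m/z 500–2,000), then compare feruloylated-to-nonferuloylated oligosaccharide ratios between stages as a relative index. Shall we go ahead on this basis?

Let's start with what the instrument would call ferulate: a peak 176.047 above a pentose oligomer. Sodiated Pent5 sits at m/z 701.21 and its feruloylated partner at 877.26, where our peaks will be roughly 0.06 wide. What else could land there?

DHB offers one candidate. Adding its sodium salt to an oligosaccharide ion adds 176.009, giving 877.22. Acetylated arabinoxylan offers another, because monoacetylated Pent6 appears at 875.26 and its second isotope peak, roughly a tenth as intense, falls at 877.27. We would resolve neither from the feruloylated ion, and both coincidences repeat along the pentose ladder.

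Now imagine endosperm containing no ferulate. We could still obtain convincing maps, and the undigested blanks would stay clean, because both impostors need xylanase products. Salt content and acetylation can change as grain matures, so we could even see a stage difference. The internal standard cannot correct this, although a satellite 176.01 above it would reveal matrix adduction.

Other worries weigh less. Starch and fructan oligomers form a different mass ladder and should appear in the blanks. GH11 misses heavily substituted or cross-linked regions, but that is tolerable for a relative index of enzyme-released material. Diffusion during humid incubation may blur fine detail, yet should matter little to regional ratios.

I am confident these masses overlap, but unsure how much they contribute in your tissue, so the risk is a false developmental trend. We should add one step before the full series: examine identically prepared sections from both stages by MALDI FT-ICR or Orbitrap, at a resolving power of roughly 150,000 or better at these masses. We would then build the TOF index only from peaks that prove predominantly feruloylated at both stages, keeping the imaging on the higher-resolution instrument if none qualifies.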